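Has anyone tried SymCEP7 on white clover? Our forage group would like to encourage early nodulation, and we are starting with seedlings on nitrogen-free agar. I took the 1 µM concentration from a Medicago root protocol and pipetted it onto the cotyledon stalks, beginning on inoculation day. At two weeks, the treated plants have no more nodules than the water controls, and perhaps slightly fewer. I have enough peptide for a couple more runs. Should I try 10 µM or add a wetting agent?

Dilute it before trying either. Your result may mean that plenty got in. Root doses have to contend with the endodermis, which shoot droplets bypass. On Medicago petioles, 1 µM actually reduces and delays nodulation, 100 nM makes no detectable difference, and the useful range is 10 pM to 10 nM. White clover shoots also respond to 10 nM with extra nodulation, but the dose at which inhibition begins in clover is unknown, so you need to measure it.

Set up water and a tenfold series spanning 1 pM to 1 µM, with roughly 24 seedlings apiece. Give four-day-old plants 10 µl on the petioles and replenish it daily for five days, keeping both shoots and drips off the agar.

Keep your start time. In Medicago, root treatment needs two days' lead, while shoot treatment works at inoculation and, on limited evidence, fails a day afterwards.

Score nodules early and again at 14 days. Test each concentration against water with two-sided tests, as one trend line could mask a rise and fall, and use your second run to confirm.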